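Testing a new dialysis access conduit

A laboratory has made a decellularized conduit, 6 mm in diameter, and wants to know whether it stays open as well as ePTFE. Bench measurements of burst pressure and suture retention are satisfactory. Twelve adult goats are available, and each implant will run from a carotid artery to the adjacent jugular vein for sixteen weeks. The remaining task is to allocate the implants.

The customary design gives each goat both materials, one per side, but this endangers the brain. Either material can narrow the jugular outflow within about four weeks, and narrowing on both sides can cause fatal brain edema. Implant one graft per goat, randomizing material and side, and preserve the opposite jugular. Image both veins weekly. If both narrow, obtain prompt veterinary review, however good the graft flow. Results differ between laboratories and these precautions are unproven, so check the risk against your own scans and necropsies.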